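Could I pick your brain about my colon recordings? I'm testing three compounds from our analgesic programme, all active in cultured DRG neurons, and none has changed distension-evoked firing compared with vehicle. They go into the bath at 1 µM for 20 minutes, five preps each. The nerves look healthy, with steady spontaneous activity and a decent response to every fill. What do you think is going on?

My best bet is that too little compound is reaching the endings. Cultured neurons are bare, whereas these endings sit within the gut wall, and lipophilic compounds get lost to tissue and tubing. Try 10 µM for 45 to 60 minutes, if solubility and selectivity allow, in both bath and lumen, with matched DMSO at 0.1% or less.

Next most likely is that the targets contribute little to normal distension responses. Many analgesics only reduce sensitised firing, so if your culture assay used capsaicin or inflammatory mediators, you may be asking a different question here. Test against that same stimulus, or sensitise with bradykinin and PGE2, about 1 µM each, alongside vehicle controls. If your compounds act on substance P release or signalling, brief fills may release too little to show an effect, so try a ten-minute ramp to 120 mmHg, checking that 10 µM aprepitant reduces that response.

You could also be diluting a real effect in the whole-nerve signal. Reanalyse the high-pressure range, around 40 to 80 mmHg, and high-threshold units separately, since five preps can easily miss a 20% change.

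I'd start with your best compound at the higher exposure, testing distension and then the culture stimulus, and finish with lidocaine at about 1 mM to confirm that you can detect inhibition. Reduced distension firing points to exposure, while blocking only the chemical response means it gets in but spares the response to your usual fills. If neither changes, measure the compound in the bath outflow and check that back-labelled colonic neurons express the target.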